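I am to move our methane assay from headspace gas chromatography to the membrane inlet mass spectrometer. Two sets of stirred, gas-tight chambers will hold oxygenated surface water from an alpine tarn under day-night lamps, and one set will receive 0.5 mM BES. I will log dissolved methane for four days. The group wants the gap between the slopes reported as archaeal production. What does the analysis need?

Denser readings won't make that gap archaeal. At this dose, BES raises net methane production in about a third of oxygenated mountain lake incubations, for reasons still unsettled. Even matching slopes could conceal inhibition cancelled by stimulation.

I'll therefore filter water at loading and shutdown for mcrA and methanogen 16S rRNA genes and transcripts. A shallower BES slope with expressed markers would support a methanogen contribution, while production with no markers throughout would point elsewhere. If the BES slope is steeper, I won't subtract. If it is equal or shallower, my verdict waits for the markers.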